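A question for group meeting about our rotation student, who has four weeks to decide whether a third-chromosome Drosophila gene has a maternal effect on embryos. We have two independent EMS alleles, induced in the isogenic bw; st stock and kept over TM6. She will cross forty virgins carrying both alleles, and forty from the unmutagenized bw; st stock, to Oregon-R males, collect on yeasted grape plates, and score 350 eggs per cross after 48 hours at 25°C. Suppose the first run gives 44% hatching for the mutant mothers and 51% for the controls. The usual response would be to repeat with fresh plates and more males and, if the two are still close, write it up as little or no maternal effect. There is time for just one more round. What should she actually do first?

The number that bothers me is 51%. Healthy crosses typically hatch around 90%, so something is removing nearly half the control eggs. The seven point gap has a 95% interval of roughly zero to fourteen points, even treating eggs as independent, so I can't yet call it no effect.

What if the control mothers are themselves subfertile? Being unmutagenized doesn't make them healthy, and an isogenic stock is homozygous for any harmful recessives it carries. The mutant mothers come from two balanced stocks, where some of that background may have been replaced. The two crosses could therefore lose similar numbers of eggs for different reasons, hiding a real maternal effect. Poor mating or plates remain possible, but a straight repeat would reproduce a stock defect, and these totals can't tell me which we have.

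She should first add mutant/TM6 sisters from the cross that gave her mutant mothers, mated to the same Oregon-R males. They share much of the mutants' background but have a working copy of the gene. If they hatch well alongside the other two groups, the males and plates are cleared and bw; st is a poor baseline.

In that same round, besides scoring 350 eggs per cross, she should fix about 150 from each at 50 and 90 minutes after laying and stage them with DAPI. If the bw; st failures cluster at one stage, she can compare all three genotypes with and without those embryos. Mutants that still lag behind both controls would support a maternal effect. Until then, she shouldn't write it up as negative.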